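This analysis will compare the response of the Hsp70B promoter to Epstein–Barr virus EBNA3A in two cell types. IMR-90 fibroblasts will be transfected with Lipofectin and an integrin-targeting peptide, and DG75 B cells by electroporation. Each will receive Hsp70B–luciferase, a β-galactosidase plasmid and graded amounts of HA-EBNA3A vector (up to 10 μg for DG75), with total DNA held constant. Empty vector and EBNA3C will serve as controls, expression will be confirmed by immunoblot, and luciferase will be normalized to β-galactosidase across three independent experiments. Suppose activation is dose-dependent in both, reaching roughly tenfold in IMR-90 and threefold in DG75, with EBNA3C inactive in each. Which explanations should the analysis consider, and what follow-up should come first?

We will conclude that EBNA3A activates the promoter in both cell types, and first repeat the comparison with one delivery method and matched expression per transfected cell. The tenfold versus threefold gap could reflect cellular cofactors, but also unequal EBNA3A levels, or electroporation stress raising basal Hsp70B activity and compressing the induction. We will therefore examine baseline luciferase and raw β-galactosidase alongside the ratios. The HA tag is unlikely to create the response through misfolding, since it adds only nine residues to a protein of over 900, and both cell types receive the same construct. Dose dependence and inactive EBNA3C support specificity. A gap that survives matched delivery would point to cellular context.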